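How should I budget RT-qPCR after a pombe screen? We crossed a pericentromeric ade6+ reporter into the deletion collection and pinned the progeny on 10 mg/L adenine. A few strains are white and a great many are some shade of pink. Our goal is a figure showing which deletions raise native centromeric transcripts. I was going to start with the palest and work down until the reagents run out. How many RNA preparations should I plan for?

You can get that number from one more round of plates. Working down by paleness starts well, because white colonies identify strong defects about as reliably as growth does. It becomes wasteful among the pinks. Expect known silencing genes to be only about a quarter as frequent there as among strains with middling growth without adenine.

Pin four copies of the whole collection onto adenine-free PMG containing your other supplements. Include wild type, clr4Δ and sir2Δ, and leave them at 32°C for around five days, until sir2Δ outgrows wild type. Sort colonies into strong, intermediate, slightly above wild type and wild type. Budget for everything in the first two groups, plus controls, multiplied by your biological replicates. Don't demand a colour change or set reagents aside for pink strains.

That advantage rests on thin evidence, so before ordering, work out the fraction of known silencing genes in each group, and go further down if they are still appearing. Check the deletions by PCR, then look for native transcripts at twice the wild-type level or more.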